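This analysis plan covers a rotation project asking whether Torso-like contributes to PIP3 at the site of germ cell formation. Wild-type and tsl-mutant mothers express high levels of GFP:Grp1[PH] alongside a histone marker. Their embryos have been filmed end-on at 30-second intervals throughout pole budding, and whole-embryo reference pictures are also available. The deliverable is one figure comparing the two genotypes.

The endpoint will be each bud's mean membrane fluorescence divided by its mean nonnuclear cytoplasmic fluorescence, averaged by embryo. Reference pictures will not be scored, as polar enrichment can outlast Torso signaling, potentially reflecting other lipids. Traces will span the 300 seconds up to cycle 10 metaphase, with the Mann–Whitney comparison fixed at metaphase. Normal buds have little Torso activity to lose, and sampling a couple of minutes early can miss the reduction. Because this timing is provisional and borrowed from torso mutants, separate pilot embryos will check it first.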